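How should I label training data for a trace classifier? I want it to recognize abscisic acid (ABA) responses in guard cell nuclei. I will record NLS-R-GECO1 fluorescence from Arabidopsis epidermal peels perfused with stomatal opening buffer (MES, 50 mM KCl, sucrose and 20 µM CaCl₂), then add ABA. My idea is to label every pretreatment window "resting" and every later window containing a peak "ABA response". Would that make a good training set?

Best answer: Both classes would contain wrong labels, and the place to fix that is at the bench. Perfused Arabidopsis guard cells show nuclear Ca²⁺ fluctuations in your buffer before they see ABA, and this depends on the 20 µM CaCl₂. Your "resting" examples would include peaks, while some "ABA response" examples would be background. The model would be trained to reproduce those mistakes, using traces scaled to an unsteady baseline.

Use the complete buffer to open the stomata for 3 h in constant light, then perfuse with the same mixture made without CaCl₂. This largely prevents the pretreatment activity, needs no chelator, and still leaves fluctuations after ABA.

Sample every 10 s for 5 min of baseline and 45 min of 20 µM ABA, ending with 5 min of 100 mM CaCl₂ to verify the sensor. Compute (F − F₀)/F₀ from each baseline mean. Build the training set from these recordings, and add vehicle-only switches as negative examples so that the model learns to disregard the solution change.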